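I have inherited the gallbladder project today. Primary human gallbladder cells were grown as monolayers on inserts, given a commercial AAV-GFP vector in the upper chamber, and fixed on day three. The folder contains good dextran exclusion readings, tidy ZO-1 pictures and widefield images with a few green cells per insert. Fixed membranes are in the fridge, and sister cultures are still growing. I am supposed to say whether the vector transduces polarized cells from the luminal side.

My first need is the height of each green cell. Unpolarized cells perched on the sheet would meet the vector first and might display receptors normally hidden basolaterally. Neither barrier check would reveal them, and scoring the top focal plane would favor them.

I'll stain nuclei, ZO-1 and E-cadherin, mount with spacers, and take full-height confocal stacks at 0.7 µm steps in preset fields. After tracing the monolayer with GFP hidden, I'll examine every positive in XZ and YZ. A nucleus among its neighbors plus a shared junctional belt means integrated. A cell above the belt means overlying. Doubtful ones get their own column.

My answer will be 100 × integrated positives / all integrated cells, with overlying counts alongside. If I find none among N, my approximate 95% ceiling is 300/N percent.

I can't dismiss the perched positives yet, because the sheet might have ejected them after transduction. Evidence for the artifact is thin and comes from another tissue. I'll use the sister cultures for undosed comparisons, earlier fixation and apical washes. Extra overlying cells after dosing, positives moving upward over time or shed green cells would suggest ejection.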